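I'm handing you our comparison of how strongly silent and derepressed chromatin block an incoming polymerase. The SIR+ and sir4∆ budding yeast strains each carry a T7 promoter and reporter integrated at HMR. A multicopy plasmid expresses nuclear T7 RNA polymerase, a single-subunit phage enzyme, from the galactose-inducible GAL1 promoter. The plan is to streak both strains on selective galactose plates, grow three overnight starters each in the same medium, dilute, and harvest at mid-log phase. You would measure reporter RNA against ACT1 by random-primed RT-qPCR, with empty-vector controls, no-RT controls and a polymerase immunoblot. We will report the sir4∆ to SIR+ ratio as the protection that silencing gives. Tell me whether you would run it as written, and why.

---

The ratio measures protection only if the polymerase meets intact silent chromatin in the SIR+ strain and is comparably active in both strains.

Derepression could let Pol II transcribe the reporter in sir4∆ cells, but the empty-vector controls measure that contribution. Contaminating DNA is covered by the no-RT controls, and random priming suits T7 transcripts, which need not be polyadenylated. Differences in plasmid copy number or GAL1 induction should largely appear on the immunoblot. None of these calls for a change.

The growth history is harder to dismiss. Galactose is present from the first streak, so the polymerase acts throughout colony formation, the starter and the final culture, amounting to some thirty generations. Silent chromatin must be restored after every replication. A polymerase that occasionally gains entry could displace nucleosomes and Sir proteins, making the next entry easier. By harvest, part of the SIR+ population might carry a locus already opened by the enzyme meant to probe it. Since the SIR+ signal is the small denominator, even a few such cells matter. If true protection were a hundredfold, opening the locus in 5% of cells would reduce the measured value to about seventeenfold.

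Erosion of this kind is a risk, not an established outcome, but the planned controls would miss it. Empty-vector cells never experience the polymerase, and the immunoblot could look identical in both strains. All three starters would share the same history and could agree closely. Prolonged expression might also select for cells with less active polymerase, which again argues against continuous induction.

A short exposure addresses both problems cheaply. The strains should be streaked on selective glucose plates, then grown in selective raffinose medium, which relieves glucose repression without inducing GAL1. Galactose should be added to 2% in early log phase, with samples at zero, one, two and three hours. The reported ratio should come from the earliest time with comparable polymerase levels and both signals above background.

With fair confidence, the protocol should not be run as written, and should go ahead with this acute induction instead.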